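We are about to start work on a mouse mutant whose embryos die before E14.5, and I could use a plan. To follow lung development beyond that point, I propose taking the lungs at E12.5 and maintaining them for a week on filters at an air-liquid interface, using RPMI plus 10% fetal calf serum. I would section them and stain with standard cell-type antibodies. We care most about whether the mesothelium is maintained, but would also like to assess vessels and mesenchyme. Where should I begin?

Begin with control lungs, because your main end point may not be scorable. After six to eight days under these conditions, the mesothelial markers WT1 and ALDH1A2 and the endothelial marker KDR do not reproduce their in vivo patterns, even in normal tissue. This is a qualitative reading of images, and it remains unexplained. If you went straight to the mutants, you could report a lost mesothelium that has nothing to do with your gene.

1. Culture several independent control explants for the full week.
2. Collect uncultured control lungs at E14.5, when all three markers behave normally, and at about the age the explants will have reached. Process all the tissue the same way.
3. In one staining run, test WT1, ALDH1A2, KDR, EMCN and every other antibody you intend to use. Have the controls scored blind.
4. If the E14.5 slides fail, sort out the staining before going further. If the older uncultured lungs show the same changes as the explants, tissue age is the suspect.
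5. Approve only markers that label the expected structures in control explants as well as uncultured lungs.

Your secondary questions are in good shape. EMCN for endothelium, ACTA2 and TAGLN for smooth muscle, and POSTN for fibroblast matrix all keep roughly their in vivo appearance.

Choosing markers will not bring back mesothelial staining, however, and your mutants rule out the usual choice of uncultured E14.5 lungs. If WT1 and ALDH1A2 fail, try a shorter culture or an independent mesothelial lineage label. Whether either will make the layer scorable is an open question, so test it on controls first.

Score mesothelium in mutant explants only once you can identify it reliably in matched controls. Failing that, examine uncultured lungs at a stage your mutants still reach, or leave the mesothelium out of the study.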